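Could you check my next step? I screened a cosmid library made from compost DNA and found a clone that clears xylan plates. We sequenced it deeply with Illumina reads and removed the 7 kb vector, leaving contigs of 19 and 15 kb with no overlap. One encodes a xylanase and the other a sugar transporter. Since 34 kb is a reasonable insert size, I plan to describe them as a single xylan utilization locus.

Sequence the cosmid with long reads, keeping the vector, before calling this one locus. The circle could hold two unrelated inserts separated by two complete backbones, which short-read assembly collapses and trimming then hides. Your total cannot exclude that, because lambda packages both 41 kb and 48 kb. Require reads crossing each whole backbone into unique DNA on both sides, and confirm with a diagnostic digest. If the contigs join without intervening vector, treat them as one insert. If vector separates them at both ends, the xylanase and transporter may come from different organisms.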